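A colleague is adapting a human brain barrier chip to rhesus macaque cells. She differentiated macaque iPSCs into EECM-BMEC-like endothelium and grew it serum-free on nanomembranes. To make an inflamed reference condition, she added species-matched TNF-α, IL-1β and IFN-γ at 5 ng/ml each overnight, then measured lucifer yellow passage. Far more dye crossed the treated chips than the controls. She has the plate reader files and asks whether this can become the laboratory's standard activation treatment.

Most people would first borrow a ng/ml dose from other endothelial cultures, as she did. However, the human version of this model can lose cells at 50 to 100 pg/ml per cytokine, and her dose is fifty to a hundred times higher. Her dye may simply have crossed uncovered membrane. The human guidance comes from one line, and the reason for the sensitivity is untested, so she needs to find the macaque range herself.

1. She should apply 0, 1, 10, 25, 50 and 100 pg/ml of each cytokine for 16 to 20 hours in her intended medium, always from the apical side.

2. Before any assay or fixation, she should examine the whole live membrane by phase contrast and record whether gaps are smaller or larger than one cell. Every later readout depends on this, and holes first seen after staining are easily dismissed as artifacts.

3. She should measure lucifer yellow passage for one hour and calculate Ps = Ct·V/(Ci·t·A). Here Ct and V are the collected concentration and volume, Ci is the input concentration, t is time and A is membrane area. Coated, cell-free chips supply Pm for the correction 1/Pe = 1/Ps − 1/Pm.

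4. In units of 10⁻³ cm/min, she can provisionally call Pe up to 0.6 tight, 0.6 to 1.5 leaky, and anything higher disrupted. These cutoffs assume untreated controls near 0.4, which she must check. Chips too damaged to measure must also be reported.

5. She should normalize ICAM-1 staining to same-day controls and count nuclei alongside it.

6. She should adopt a dose that raises ICAM-1 while retaining coverage. The human starting points are 10 pg/ml for activation and about 25 pg/ml for barrier breakdown. Going above the pilot range makes sense only if her cells remain intact and unresponsive.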